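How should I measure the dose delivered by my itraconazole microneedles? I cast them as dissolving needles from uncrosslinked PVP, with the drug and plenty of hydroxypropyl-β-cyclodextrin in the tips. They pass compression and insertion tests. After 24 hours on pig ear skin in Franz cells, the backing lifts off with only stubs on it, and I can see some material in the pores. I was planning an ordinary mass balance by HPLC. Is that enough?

Yes, go ahead with the mass balance. Missing tips are a concern with crosslinked, hydrogel-forming needles that are supposed to come out whole. In particular, Gantrez/PEG can leave fragments in skin beneath a reservoir rich in your cyclodextrin. Your needles are uncrosslinked and made to dissolve, so leaving the tips behind is how they deliver the drug. Stubs are what you should expect.

1. Dissolve several unused arrays from the same batch and assay them. Use this measured content as the starting dose.
2. Assay the receptor samples, having confirmed that the medium maintains sink conditions. Itraconazole is very poorly soluble in plain buffer.
3. Correct for sampling. The cumulative amount permeated is the current concentration times the receptor volume, plus the drug withdrawn in all earlier samples.
4. Dissolve each used backing with its stubs and assay it to find the drug that never left the patch.
5. Swab the skin surface and rinse the donor chamber in the same way for every cell. Assay the swabs and rinse, and count this drug as undelivered.
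6. Mince the skin, extract it with a suitable solvent and assay the extract. Check extraction recovery with spiked blank skin, and use unspiked skin to check for interfering peaks.
7. Calculate delivery as 100 × (drug in skin + cumulative drug permeated) / starting dose.
8. Add up all the compartments and compare the total with the starting dose. A large shortfall suggests incomplete extraction, adsorption or degradation.

Report the mean and spread across replicates, keeping the skin and receptor amounts separate. The skin figure includes whatever drug remains in the pores, which has been deposited but may not yet have dissolved. Nothing you describe calls for a different polymer.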